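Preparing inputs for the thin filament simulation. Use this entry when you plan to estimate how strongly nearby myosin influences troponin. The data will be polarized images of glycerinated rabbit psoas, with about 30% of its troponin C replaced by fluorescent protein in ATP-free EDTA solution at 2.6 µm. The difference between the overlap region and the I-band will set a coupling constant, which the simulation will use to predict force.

1. Make orientation the input. This exchange leaves the I-band brighter even though relaxed troponin C orientation is flat, so a brightness ratio could build false coupling into every force prediction.
2. Collect both emission polarizations under both parallel and perpendicular excitation. Together they give P2 = (3⟨cos²θ⟩ − 1)/2, which is independent of overall brightness. Here θ is the angle the probe makes with the filament.
3. Log sarcomere length during exchange and measure the point spread function (PSF). The first locates the overlap region, and the second tells you how much neighboring zones mix.
4. Overlay total intensity on a uniform-label prediction blurred by that PSF. Labs obtain different patterns, so ours needs checking. Retain uniform density ρ for a match, and otherwise fit one density per zone.
5. Account for mixing with the working model observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ denotes convolution. Because some dye binds nonspecifically, include an adjustable share, provisionally 10%.
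6. Confirm that any zonal difference persists with both uniform and fitted densities, so that it doesn't rest on that choice. Set the coupling constant from the P2 difference that remains.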